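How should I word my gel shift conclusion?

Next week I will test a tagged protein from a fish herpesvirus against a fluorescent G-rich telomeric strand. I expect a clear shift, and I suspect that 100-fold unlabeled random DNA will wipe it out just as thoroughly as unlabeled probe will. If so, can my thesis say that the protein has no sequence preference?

Best answer: A shift can disappear under that much random DNA even when the protein has a sequence preference. Human herpesvirus 6B U94 does this in vitro, yet direct measurement under different conditions shows no detectable binding to a scrambled strand and roughly 100-fold tighter binding to the C-rich strand than the G-rich one. Yours deserves the same check. Titrate it against each strand, the duplex, and scrambled controls of matching length and composition, then compare apparent dissociation constants. Until you have those, write only that it binds DNA.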